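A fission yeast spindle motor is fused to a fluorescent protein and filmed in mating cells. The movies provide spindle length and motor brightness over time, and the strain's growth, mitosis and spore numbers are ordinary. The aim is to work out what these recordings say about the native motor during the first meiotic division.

Measure only in spindle phases that match an untagged control. Every movie reports the fusion's activity, and defects appear when that activity falls below what a phase requires. Requirements can differ, so passing mitosis cannot guarantee passing meiosis I. Abnormal spindles often finish, so spores cannot guarantee it either. Expect partial loss of function, such as Pkl1-3×GFP's short, prolonged metaphase spindles and anaphase protrusions. It follows that you must compare tagged and untagged cells during assembly, metaphase and anaphase, across rich-medium mitosis, mating-medium mitosis and meiosis I.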